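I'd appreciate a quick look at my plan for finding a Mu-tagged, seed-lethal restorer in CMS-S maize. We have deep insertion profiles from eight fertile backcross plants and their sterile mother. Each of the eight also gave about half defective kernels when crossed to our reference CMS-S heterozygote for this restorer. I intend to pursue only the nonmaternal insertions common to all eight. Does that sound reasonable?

Yes, go ahead with the full intersection. The usual concern in these backcrosses is that pollen selection picks up new restorers at other loci, leaving some fertile plants without the mutation being cloned. That matters when plants are chosen on fertility alone. Your kernel results show that all eight carry a restorer allelic to the reference, since a nonallelic one would have given normal kernels. A verified absence in any of these plants does count against a candidate.

1. Take the insertions shared by the eight and remove the mother's. Settle poorly covered sites by PCR.

2. Prioritize insertions in genes. An unlinked insertion heterozygous only in the father has a 1 in 256 chance of passing, so expect mostly linked sites and any for which he was homozygous.

3. Cross a carrier as female to a nonrestorer with normal cytoplasm. Among the recombinants, see which insertion accompanies about half starch-filled pollen.

4. Obtain independent alleles, and check both pollen restoration and failure to complement the seed defect.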